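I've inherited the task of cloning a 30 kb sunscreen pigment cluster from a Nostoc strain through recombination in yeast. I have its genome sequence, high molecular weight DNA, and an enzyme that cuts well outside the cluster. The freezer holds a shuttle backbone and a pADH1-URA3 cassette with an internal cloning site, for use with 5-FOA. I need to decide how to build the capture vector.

The convenient move is to load my targeting sequences into the site provided, which would nest one mechanism within another. Nesting makes the inner part obey the outer part's dimensions, and a limit belonging to one location starts to look like a limit on the whole method.

For me that would mean fitting two hooks into about 130 bp. Hooks of 50 bp can come up empty with Streptomyces, probably for want of efficient recombination. Nostoc is much less GC-rich, so I can only suspect the same problem, but I could lose several rounds finding out. Omitting the cassette would invite a flood of reclosed vector.

I'll therefore let long arms bracket the intact cassette. Each will be about 1 kb, from a cluster boundary inside the restriction fragment, with genomic order and orientation preserved. The internal site will hold only a short linker, where I'll linearize with an enzyme that cuts neither arms nor backbone. Self-joined vector should then die on 5-FOA, while recombination at both arms swaps the cassette for the cluster. To learn whether this carries over to Nostoc, I'll screen both ends and the middle by PCR and digest the recovered plasmids.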